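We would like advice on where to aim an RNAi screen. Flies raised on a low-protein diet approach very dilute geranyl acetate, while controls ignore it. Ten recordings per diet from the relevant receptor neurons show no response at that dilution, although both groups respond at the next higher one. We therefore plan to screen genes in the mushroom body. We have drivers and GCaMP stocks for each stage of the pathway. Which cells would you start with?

Hold off choosing cells, because your recordings have not excluded the sensory neurons. About one added spike per cell could escape ten recordings yet be readable where dozens of axons converge.

Begin there. Take a rate increase Δr compatible with your confidence limits and stronger doses, and divide by σ, the standard deviation of firing rate between trials. Multiply by √N for N converging axons. A single-cell value of 0.4 becomes 2 with twenty-five axons, before losses to optics and shared fluctuations.

Next, image those terminals as one region under both diets, averaging repeated puffs per animal. Include solvent and a series spanning the behavioral dilution, since delivery systems differ. Better detection by imaging has little direct evidence behind it, so look for graded responses and confirm them in projection neurons.

Then compare complete spike dose-response curves. If firing and calcium both shift, prioritize the receptor neurons' transduction and excitability. If only calcium shifts, investigate GABAergic inhibition, synapse number and terminal calcium control before inferring more sensitive receptors. If neither shifts, a central screen becomes more reasonable, though a small peripheral effect remains possible.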